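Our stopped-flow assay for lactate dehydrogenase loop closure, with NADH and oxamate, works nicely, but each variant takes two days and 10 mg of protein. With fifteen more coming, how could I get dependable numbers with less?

I'd lower the enzyme concentration and reserve full oxamate curves for the interesting variants. About 1 mg and half a day each is a realistic target.

1. Load 4 µM enzyme sites (about 0.15 mg/mL), with 20 µM NADH in both syringes, or more for weak binders. Excite at 340 nm and collect above 400 nm. If free NADH swamps the signal, try 290 nm to favor bound cofactor through energy transfer.
2. Use small syringes and the smallest reproducible shot, often 50 to 60 µL per side. Load enzyme once and work upward in oxamate to save priming losses.
3. Screen four concentrations, around 0.5, 2, 10 and 20 times wild-type half-saturation, averaging five shots each. Allow 3 mL of enzyme, or about 0.5 mg.
4. Extend to eight concentrations if the top two rates differ by over 15%, or the variant matters to your conclusions.

Validate this on wild type and one known slow variant, then run wild type daily and repeat key results with a second prep.

If traces are noisy, try a mercury-xenon lamp or double the enzyme. If amplitude disappears into the dead time, run the whole set colder. For very scarce variants, start with plate-reader kcat and Km, which cost micrograms and help you prioritize, though they don't measure closure directly.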